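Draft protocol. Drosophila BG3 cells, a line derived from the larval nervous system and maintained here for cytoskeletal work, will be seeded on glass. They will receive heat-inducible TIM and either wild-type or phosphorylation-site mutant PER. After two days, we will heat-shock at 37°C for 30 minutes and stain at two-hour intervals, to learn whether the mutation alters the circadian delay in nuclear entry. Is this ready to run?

Comments. One established line is serving as a typical neuron in a respect for which it hasn't been checked. Stocks carry incidental defects, and these can squeeze a readout until real changes vanish. A heme sensor chosen in standard yeast, whose faulty Hap1 regulator raises free heme, is usually almost empty in intact strains, because the accepted baseline was itself abnormal.

Here the doubtful baseline is import speed. Certain S2 sublines admit PER and TIM slowly and incompletely, apparently for want of importin α1, although adding more doesn't alter period in flies. BG3 may or may not share this limitation. If it does, both PER forms could lag alike, and you would wrongly dismiss the site. Before running the comparison:

1. Immunoblot the cells for importin α1.
2. Transfect wild-type PER and TIM with either full-length importin α1 or empty vector.
3. Fix at 0, 1, 2, 3, 4, 6 and 8 hours, and blind-score at least 100 cells per condition.
4. If importin hastens or increases entry, compare the PER forms both with and without a fixed amount.
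5. Call the delay circadian only after confirming it in pacemaker neurons.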